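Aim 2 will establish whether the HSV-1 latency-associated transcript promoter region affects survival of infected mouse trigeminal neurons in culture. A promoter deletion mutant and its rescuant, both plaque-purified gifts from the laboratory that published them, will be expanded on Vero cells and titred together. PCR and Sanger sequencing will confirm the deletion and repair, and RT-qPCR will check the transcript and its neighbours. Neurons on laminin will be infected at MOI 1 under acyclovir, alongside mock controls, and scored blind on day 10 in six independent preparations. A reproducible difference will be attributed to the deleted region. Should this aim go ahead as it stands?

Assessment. Attributing a survival difference to the deleted region requires that the two infections differ in nothing else of consequence. Dose is one candidate. At MOI 1, roughly 63% of cells would nominally be infected, and a 20% titre error would shift that by about seven percentage points. Expanding and titrating the stocks together should keep this modest, while acyclovir prevents small growth differences from compounding through spread.

Effects on neighbouring genes are another, since the locus overlaps ICP0 and lies near ICP34.5. The planned RT-qPCR addresses these, and the claim concerns the region, so it would hold even if a neighbour mediated the effect. Culture variation and observer bias are adequately covered by mock infections, blind scoring and six preparations.

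The remaining candidate is the rest of the viral genome. Sanger reads across the deletion and repair cover perhaps one or two kilobases of about 152, leaving some 99% unexamined. A rescuant controls for secondary mutations that it shares with the mutant, but it is isolated through further recombination and plaque picking. HSV-1 stocks are genetically mixed, so each pick can fix unrelated variants, and expansion on Vero cells can enrich others. With more than seventy proteins encoded, including several that govern apoptosis, host shutoff and membrane fusion, one such change could affect neuronal survival as much as the deletion does without altering the titre. All six preparations would receive the same two stocks and faithfully reproduce the artefact. Prior publication does not establish what the newly expanded stocks contain.

The aim should therefore proceed with one addition, which is whole-genome sequencing of both working stocks before any neurons are infected. This costs little beside six primary preparations. If a plausibly functional difference appears outside the locus, the affected virus should be replaced with a matched isolate. Some sequence differences are quite likely, and although a consequential one is less likely than not, the risk bears directly on the aim's only conclusion.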